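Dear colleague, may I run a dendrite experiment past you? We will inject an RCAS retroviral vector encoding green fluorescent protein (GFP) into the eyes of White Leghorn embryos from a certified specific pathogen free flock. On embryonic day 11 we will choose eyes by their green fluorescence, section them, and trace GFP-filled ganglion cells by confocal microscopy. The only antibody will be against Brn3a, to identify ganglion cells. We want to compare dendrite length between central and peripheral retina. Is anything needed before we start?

You can start with the design you have. The difficulty with RCAS in this kind of material arises when infection is judged by staining for the viral Gag proteins p19 or p27. In some certified White Leghorn flocks, uninjected embryonic retina stains for both, even in little columns that look like infected clones. Work that relies on those antibodies needs a screen of uninjected flockmates.

You will select both eyes and cells by GFP encoded in the vector, and your one antibody identifies a cell type. Gag plays no part in selection or scoring, so that staining error cannot enter your measurements, whatever produces it. A flock screen would add nothing here.

Define the central and peripheral zones in advance, and image both with the same settings. Trace well-separated cells that are positive for GFP and Brn3a, applying one rule throughout for dendrites cut by the section edge. Average the lengths within each zone of each embryo, and compare the zones with the embryo as the unit of replication. Go ahead and order the eggs.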